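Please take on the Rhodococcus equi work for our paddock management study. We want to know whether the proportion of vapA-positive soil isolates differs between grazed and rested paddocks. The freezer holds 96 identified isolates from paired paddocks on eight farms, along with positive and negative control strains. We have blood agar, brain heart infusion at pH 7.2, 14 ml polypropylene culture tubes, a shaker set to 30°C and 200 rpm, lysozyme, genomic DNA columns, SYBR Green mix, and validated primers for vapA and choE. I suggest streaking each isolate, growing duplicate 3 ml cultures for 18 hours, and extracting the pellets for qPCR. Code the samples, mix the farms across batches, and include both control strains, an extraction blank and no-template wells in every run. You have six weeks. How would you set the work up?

Because vapA sits on a plasmid, my first concern is that an isolate could lose it in culture and be scored as though it never had it. That risk is greatest during repeated growth at around 37°C, when the virulence genes are expressed and carrying the plasmid is costly, with mild acidity adding to their induction. A single 18-hour culture at 30°C and pH 7.2 avoids those conditions. Even modest loss would leave ample template for a presence-or-absence call, so I see little reason to replace the broth step.

Growth will be somewhat slower at that temperature, and the waxy envelope resists lysis, so I could get low yields. Still, 3 ml in a shaken 14 ml tube should provide far more cells than qPCR needs, and I have lysozyme for the extraction. Chromosomal choE will distinguish a failed preparation from a credible vapA negative. False positives from carryover or primer dimers also seem adequately covered by the validated primers, negative strain, blanks and the usual SYBR melt curve.

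Could processing create a difference between paddocks? With coded samples and farms mixed across batches, I doubt it. The firmer limit is that 96 isolates average only six per paddock, so a small management effect could be missed, and no alteration at the bench would fix that. The 192 extractions plus controls fit comfortably into the time available.

I'll run the work as proposed, growing plates and broths at 30°C and taking 24 isolates a week through duplicate cultures, extraction and both assays with the stated controls. That leaves week five for any repeats and week six to decode the samples and compare the grazed and rested proportions within farms.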